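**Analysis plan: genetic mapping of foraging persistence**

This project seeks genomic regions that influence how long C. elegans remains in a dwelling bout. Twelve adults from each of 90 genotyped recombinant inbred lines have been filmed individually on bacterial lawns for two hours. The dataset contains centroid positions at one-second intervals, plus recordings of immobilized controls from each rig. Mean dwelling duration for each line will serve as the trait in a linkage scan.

**Rationale.** The scan depends on bouts being measured intact. A Gaussian hidden Markov model can switch on an isolated outlier despite log transformation, so we could end up mapping a tendency to twitch or be mistracked. We will therefore use Student's t emissions and constrain both covariance and switching during fitting.

**Inputs.** A frame will count as a reversal (r = 1) if consecutive velocities satisfy v₁·v₂ < 0. Turning angle will be omitted because it mainly records reversals and low-speed noise. Acceleration will be |v₂+v₁|/Δt for reversals and |v₂−v₁|/Δt elsewhere. It is retained because its correlation with speed marks dwelling. The vector x will contain asinh(value/noise) for speed and acceleration, with noise taken from the immobilized controls.

**Likelihood.** For a state with mean μ, covariance C and reversal probability p, we will use

P(x,r) ∝ pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−7/2),

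with S = 3C/5 and q = (x−μ)ᵀS⁻¹(x−μ). This gives five degrees of freedom.

**Estimation.** A one-state fit will be duplicated, with slightly offset speeds, to initialize two states. We will iterate forward-backward and re-estimate p, μ and C as posterior-weighted moments. Throughout, C will be pooled and the switching probability held at Δt/τ, with τ = 86,400 s. One unconstrained pass after convergence will provide state-specific covariances and transition rates.

**Validation.** Refitting time-shuffled feature vectors should largely abolish switching. Because Gaussian fragmentation has been described only qualitatively on one setup, we will also inspect labels from both emission models against our videos. Pauses of one or two frames fall outside this analysis.

**Mapping.** Line means will be calculated under common state definitions. Individual fits will show whether lines also differ in movement within a state. Since τ can shift durations severalfold, we will repeat the scan at 3,000 s and 300 s and report whether each peak persists.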